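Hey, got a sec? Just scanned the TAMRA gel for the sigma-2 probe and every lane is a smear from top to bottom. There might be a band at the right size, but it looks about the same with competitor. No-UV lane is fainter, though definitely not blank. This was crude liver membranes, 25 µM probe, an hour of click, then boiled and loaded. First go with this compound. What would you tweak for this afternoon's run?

I'd drop the probe concentration and skip the boil. At 25 µM you're probably burying the specific signal under nonspecific labeling, and boiling aggregates membrane proteins. The no-UV signal suggests click background or leftover dye too.

For this afternoon:

- Try 0.1, 0.3 and 1 µM probe with membranes at 1 mg/mL. Incubate for 30 minutes in the dark, then irradiate on ice with your current settings.
- Pair each with 10 to 30 µM of an unrelated sigma-2 ligand, such as siramesine, added 15 minutes earlier.
- Click for 30 minutes with about 25 µM TAMRA reagent, 1 mM copper sulfate, 0.1 mM TBTA and 1 mM fresh TCEP. Use PBS or HEPES, since Tris slows the reaction.
- Remove free dye by methanol/chloroform precipitation, then dissolve in sample buffer at 37 °C for 20 minutes.
- Load about 20 µg on a 15% gel and look around 18 to 21 kDa. Scan before Coomassie staining.

Keep the no-UV lane and add a no-probe lane with full click reagents. If both are bright, cut the TAMRA further. If only no-UV is bright, suspect stray light or probe reacting in the dark.

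If the lanes clean up but nothing competes, check the probe's affinity and try TMEM97-overexpressing membranes before giving up on it.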